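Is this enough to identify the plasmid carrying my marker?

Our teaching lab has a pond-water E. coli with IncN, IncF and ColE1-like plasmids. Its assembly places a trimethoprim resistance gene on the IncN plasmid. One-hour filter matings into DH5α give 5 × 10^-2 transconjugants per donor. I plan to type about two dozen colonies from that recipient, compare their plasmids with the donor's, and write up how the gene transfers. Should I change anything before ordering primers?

Your design is fine. Recipient choice becomes a concern when a marker moves at around 10^-7 per donor or less. Selection can then pick up rare fusions or transpositions, and different recipients, even recA⁻ laboratory E. coli, may yield different products. In that case you would divide your colonies among several strains and re-mate each product from a common host.

You have one transconjugant per twenty donors within an hour. Rare rearrangements cannot account for that much transfer, so carry on with DH5α.

1. Set up about four independent donor cultures and repeat the cross. Plate each parent alone on the selective medium to confirm that neither grows.

2. Pick your two dozen colonies across those matings and restreak them. Test each for the resistance gene and all three replicons. Some may have picked up additional plasmids, which is ordinary in efficient matings.

3. Compare plasmid sizes and restriction patterns from a few representatives with the donor's, or use long reads. You expect the gene to remain on an unchanged IncN plasmid.

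4. If you want to call it self-transmissible, transform that plasmid alone into a plasmid-free strain and mate it with a counterselectable partner. Finding only IncN in a transconjugant does not establish this, since a helper could have remained in the donor. Efficient transfer from the new host does establish it.

5. Report the frequency, mating conditions, recipient and plasmid structure, with a detection limit for any negative cross.

Even for rare transfer, the evidence for recipient effects is limited and varies between labs, so it is something to check with parallel recipients if you ever meet such a donor. Here, steps 3 and 4 provide all the checking you need. An unchanged plasmid that moves efficiently by itself answers your question with one recipient.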